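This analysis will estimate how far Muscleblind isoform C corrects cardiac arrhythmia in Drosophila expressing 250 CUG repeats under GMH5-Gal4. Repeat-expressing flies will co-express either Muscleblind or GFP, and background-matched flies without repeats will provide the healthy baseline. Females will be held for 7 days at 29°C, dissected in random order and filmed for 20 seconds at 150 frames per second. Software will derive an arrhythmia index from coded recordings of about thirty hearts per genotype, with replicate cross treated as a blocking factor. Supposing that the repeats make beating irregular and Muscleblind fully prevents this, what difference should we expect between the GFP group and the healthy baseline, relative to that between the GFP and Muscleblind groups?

I can think of this as two gaps measured from the same group. GFP minus healthy is the defect caused by the repeats, while GFP minus Muscleblind is the amount corrected. If prevention is complete, the Muscleblind and healthy groups coincide, and so do the gaps.

Could GFP itself disturb the rhythm? Very strong expression can burden muscle, and expression under Gal4 is high at 29°C. However, GFP is generally well tolerated in fly hearts, and it would need an effect approaching that of 250 repeats to distort the picture seriously, which seems unlikely after a week. Even then, any extra irregularity in the GFP group would enlarge both gaps equally, leaving their ratio unchanged under full rescue.

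I also wonder whether a second UAS transgene could dilute Gal4 and lower repeat expression, mimicking rescue. But both repeat-expressing groups carry a second transgene, so the GFP control already accounts for that.

I therefore expect the two differences to have the same sign and about the same size. The GFP flies should have the highest arrhythmia index, with the Muscleblind flies near the healthy baseline, giving a ratio of about one, or roughly 100% rescue, within sampling error.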